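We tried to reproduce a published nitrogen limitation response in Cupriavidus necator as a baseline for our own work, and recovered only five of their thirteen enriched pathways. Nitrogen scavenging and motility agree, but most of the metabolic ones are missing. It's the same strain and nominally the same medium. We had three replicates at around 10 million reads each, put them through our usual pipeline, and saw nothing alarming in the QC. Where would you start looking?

I'd start by putting their data through your pipeline, because analysis differences are the likeliest cause and the cheapest to test. Recovering nitrogen scavenging suggests your cells did sense the limitation. If their reads also give you about five pathways, the gap is in the analysis. If you get most of the thirteen, look at the cultures or statistical power. Without deposited reads, use their supplementary gene table.

On the analysis side, match their annotation, pathway database, cutoffs, background and enrichment method, including whether they separated up and down genes and corrected for multiple testing. Check that your identifiers map across both chromosomes and, for H16, the pHG1 megaplasmid. Then plot your log2 fold changes against theirs, highlighting the missing pathways. Good agreement means you have reproduced the biology, whatever the pathway P values say.

If those genes are flat or reversed in yours, I'd suspect harvest timing and the severity of limitation. Scavenging genes respond early, whereas metabolism depends on growth rate, time since ammonium depletion, remaining carbon and oxygen. Compare batch versus chemostat culture, flask fill, pH and the growth phase of the controls. Matching on OD can mislead here, because PHB granules increase scattering without cell division.

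Power comes last. Three replicates at 10 million reads is normally adequate, but check how many were assigned to coding genes, since residual rRNA can pass routine QC. Below about 2 to 3 million per sample, more sequencing may help. If the effects agree but are noisy, try GSEA on the Wald statistic.

Should you need to repeat it, measure residual ammonium and PHB, and sample before depletion, at depletion and a few hours afterwards. That gives you a defensible baseline even if their exact list never comes back.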